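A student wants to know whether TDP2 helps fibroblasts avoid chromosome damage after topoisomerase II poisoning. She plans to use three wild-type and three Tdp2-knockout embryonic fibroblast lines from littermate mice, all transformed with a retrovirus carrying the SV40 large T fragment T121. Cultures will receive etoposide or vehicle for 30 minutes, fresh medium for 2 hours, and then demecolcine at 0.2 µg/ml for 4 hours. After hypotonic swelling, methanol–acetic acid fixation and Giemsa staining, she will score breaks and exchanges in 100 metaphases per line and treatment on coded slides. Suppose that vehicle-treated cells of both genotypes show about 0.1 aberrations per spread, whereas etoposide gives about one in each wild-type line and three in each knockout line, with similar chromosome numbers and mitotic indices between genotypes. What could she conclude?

She could conclude that TDP2 helps protect these fibroblasts from chromosome damage after topoisomerase II poisoning. Losing it roughly triples etoposide-induced aberrations, from about 0.9 to 2.9 per spread above background, without detectably changing spontaneous damage.

T121 inactivates Rb-family proteins and loosens cell-cycle control, so it is natural to ask whether transformation produced the difference. To do so, it would have to affect the knockouts selectively. Yet both genotypes received the same construct, and a chance quirk of one transformed line is very unlikely to recur in all three knockouts and none of their wild-type littermate lines. The matching vehicle scores and chromosome numbers show no general instability in the knockouts, while similar mitotic indices argue against unequal entry into mitosis. Transformation therefore does not explain the result, and coded slides guard against scoring bias.

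The finding fits TDP2's biochemical role. Etoposide traps topoisomerase II on the 5′ ends of broken DNA, and TDP2 cleaves the tyrosyl–DNA bond so that those ends can be rejoined. Without it, more breaks persist or are misjoined into exchanges.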